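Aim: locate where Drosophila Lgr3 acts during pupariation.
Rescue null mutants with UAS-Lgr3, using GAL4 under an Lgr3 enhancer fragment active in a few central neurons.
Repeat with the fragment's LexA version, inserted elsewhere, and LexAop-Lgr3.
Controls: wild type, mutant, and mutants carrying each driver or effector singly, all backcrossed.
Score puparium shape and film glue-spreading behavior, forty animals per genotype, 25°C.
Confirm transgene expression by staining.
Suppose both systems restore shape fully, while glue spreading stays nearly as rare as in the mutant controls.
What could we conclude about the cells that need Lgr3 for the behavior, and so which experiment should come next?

Full rescue of shape would show that both systems deliver functional Lgr3 to cells sufficient for that part of pupariation. It would be tempting to assign glue spreading to other cells, outside the fragment's pattern. Yet the same split would appear if the right neurons received the receptor at the wrong level or time, or if something in the rescue animals suppressed the behavior independently. Staining and restored shape exclude a silent or inactive transgene, but they do not exclude these explanations.

Agreement between the systems makes an insertion that disrupts a relevant gene unlikely, as it does a peculiarity of GAL4. However, both drivers carry the same enhancer fragment. Extra copies could interfere with endogenous regulation, or a strong transcriptional activator could disturb the neurons in which the fragment is active. Either driver might therefore block glue spreading by itself, even while supplying Lgr3 to exactly the cells that need it. Excess receptor could do likewise.

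The single-transgene controls cannot reveal this, because they are all mutants, in which the behavior is already rare. A harmless driver and a strongly suppressive one would look alike there. Restored glue spreading would have answered the concern, but its absence leaves open whether animals carrying these constructs can perform it at all. The result would thus neither exclude these neurons nor establish a need for others.

The next experiment should be to film animals with normal endogenous Lgr3 carrying each driver, alone and with its effector, beside wild type under the same conditions. If the drivers alone suppress glue spreading, the failed rescue says nothing about location, and those neurons should be targeted through different regulatory DNA. If only the combinations suppress it, repeat the rescue with lower receptor expression. If all behave normally, a requirement in additional cells becomes the leading explanation, though timing and dose remain possible, and rescue with broader drivers is then worth the work.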